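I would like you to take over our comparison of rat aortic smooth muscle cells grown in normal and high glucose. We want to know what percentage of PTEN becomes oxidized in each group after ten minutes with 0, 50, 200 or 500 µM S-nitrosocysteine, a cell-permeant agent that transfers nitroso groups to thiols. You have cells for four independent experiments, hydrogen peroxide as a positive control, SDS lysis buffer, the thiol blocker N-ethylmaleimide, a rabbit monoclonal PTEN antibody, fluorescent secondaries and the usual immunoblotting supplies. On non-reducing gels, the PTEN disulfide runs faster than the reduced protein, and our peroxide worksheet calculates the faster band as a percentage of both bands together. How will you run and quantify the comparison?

The peroxide worksheet assumes that oxidized PTEN moves to the faster band and that both bands give equal signal per molecule. Each assumption needs examining before it is reused.

S-nitrosocysteine can promote the disulfide, because a neighbouring thiol can attack a nitrosylated cysteine. However, PTEN that remains nitrosylated, or becomes glutathionylated, should migrate essentially with the reduced protein. The available reagents therefore measure the intramolecular disulfide, and an unchanged band cannot establish unmodified PTEN.

Oxidation or thiol exchange after lysis could distort that measurement, but immediate blocking with N-ethylmaleimide in SDS addresses it. A glucose effect on PTEN abundance cancels in a within-lane ratio, and fluorescent detection should be linear at sensible loading.

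Unequal detection does not cancel. The disulfide form stays looped in SDS and may transfer or bind a monoclonal antibody differently. If it gave twice the signal, a true 20% would read as 33%. This is a risk, since the antibody's behaviour is unknown, and a strong peroxide band would not expose it. Reducing part of the same lysate would, because it converts both forms into one without changing the amount of PTEN.

Each of the four experiments should include both glucose groups at all four doses, plus peroxide. Cells receive fresh S-nitrosocysteine in the same medium for ten minutes, followed by a quick rinse and lysis with N-ethylmaleimide. Each lysate is split, one half receives excess reducing agent, and equal loads are run on the same gel with empty lanes separating the sets.

If the two non-reduced bands together match the reduced partner across doses, including peroxide, the worksheet stands. If the sum changes with oxidation, the estimate becomes one minus the ratio of the slow band to its reduced partner, corrected for loading. That estimate would also include any PTEN linked to other proteins. Glucose and dose effects are then tested with experiment as a block, and the result is reported as percentage disulfide-oxidized PTEN, which is probably a lower bound on total thiol modification.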